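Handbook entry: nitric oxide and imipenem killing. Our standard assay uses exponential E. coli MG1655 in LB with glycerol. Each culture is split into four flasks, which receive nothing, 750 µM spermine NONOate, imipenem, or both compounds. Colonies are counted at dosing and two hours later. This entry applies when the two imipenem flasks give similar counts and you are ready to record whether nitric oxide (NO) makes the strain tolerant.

1. Repeat the same doses in minimal salts with 0.4% glucose, matching density and aeration. Rich broth can hide protection, apparently because cells retain the proton motive force that killing needs.
2. Run about 50 µM CCCP with and without imipenem in both media. At a nonlethal dose, this uncoupler shows whether energy loss can protect.
3. Measure membrane potential with 1 µM DiSC3(5) after 15 minutes of NO, against untreated and depolarized references. Higher fluorescence means depolarization, but small shifts may not protect.
4. Name the medium in your conclusion, because the answer can depend on it.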